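I nearly misread the alanine mutant of phospholipase D1 as proof that its response needs phosphorylation. Alanine at that serine reportedly kills resting activity too, for unknown reasons. Glutamine blocks the modification and leaves a working enzyme.

Then I read about 14-3-3 proteins, which bind phosphorylated protein tails. Deleting the residue after the phosphoserine seems to abolish binding in cells, but it weakens phosphorylation as well as affinity. Each edit hides two defects in one result.

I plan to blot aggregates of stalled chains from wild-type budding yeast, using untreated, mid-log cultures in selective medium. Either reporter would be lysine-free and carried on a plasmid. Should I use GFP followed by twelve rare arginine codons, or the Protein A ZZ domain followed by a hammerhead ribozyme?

I too am editing residues to remove one property, and they may support another. Losing ubiquitin sites is my version of losing the phosphosite, while carrier abundance is my resting activity. If abundance falls, I could miss aggregation and credit the cell with preventing it.

Lysine-free GFP does acquire Rqc2's alanine-threonine tails, but it accumulates poorly, perhaps because it misfolds, and this reporter shows no aggregates in plain extracts. ZZ tolerates the substitutions and gives conspicuous aggregates with the ribozyme. I'll keep that pair together, since their separate contributions are unknown. I'll use arginine at every lysine position, and first check that stop-codon versions with and without lysines give similar bands.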